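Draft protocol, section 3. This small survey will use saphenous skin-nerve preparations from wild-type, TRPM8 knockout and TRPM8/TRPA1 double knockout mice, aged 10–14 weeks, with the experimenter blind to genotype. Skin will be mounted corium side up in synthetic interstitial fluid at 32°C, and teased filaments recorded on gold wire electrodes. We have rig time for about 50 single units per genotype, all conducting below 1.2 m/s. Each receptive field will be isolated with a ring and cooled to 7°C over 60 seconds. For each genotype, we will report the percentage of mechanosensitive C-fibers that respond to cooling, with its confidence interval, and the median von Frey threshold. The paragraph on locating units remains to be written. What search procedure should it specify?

The natural choice is to probe the corium with a blunt glass rod, so the question is whether the fibers it misses could distort your results. It will miss mechanically insensitive fibers, including many TRPM8-dependent cold receptors. That would matter if you were reporting on all C-fibers, but your denominator is mechanosensitive ones. An electrical search would spend rig time on units you then exclude, and a cold search would select on your outcome.

A more serious possibility is that losing TRPA1 weakens mechanical responses enough to hide eligible units in the double knockout. However, C-fiber thresholds here are typically a few to a few tens of millinewtons, while firm probing delivers hundreds. The rod is broader than a von Frey hair, so the margin is smaller than those forces suggest, but a moderately less sensitive fiber should still fire. The risk lies mainly in searching gently.

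What if you still missed the least sensitive tenth? Your median would slip only to the true 45th percentile. Assuming 30% of recorded units respond to cooling, the true figure would lie between 27% and 37%, whatever the missed units did. With 50 units, your 95% interval is already about 13 points either way, before allowing for clustering within mice. A bias that small would not justify a slower search. Repeated hard probing could also fatigue or sensitize endings, but brief presses and a rest deal with that.

I am confident the standard mechanical search is right. Specify that units are located by systematically probing the corium with a blunt glass rod, using brief, firm presses sufficient to recruit high-threshold nociceptors. Conduction velocity is then measured by electrical stimulation of the receptive field, and every isolated unit below 1.2 m/s is included and rested for a fixed interval before von Frey testing and cooling.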